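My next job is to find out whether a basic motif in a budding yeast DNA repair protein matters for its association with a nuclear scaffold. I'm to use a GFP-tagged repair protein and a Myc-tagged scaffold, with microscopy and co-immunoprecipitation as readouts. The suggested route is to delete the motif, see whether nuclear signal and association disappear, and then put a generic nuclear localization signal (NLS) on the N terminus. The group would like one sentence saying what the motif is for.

What could I say if the rescue worked? Only that a protein with a different basic motif gets into the nucleus and associates. I couldn't write "import only". Arabidopsis VIN3 is the counterexample: when it and VAL1 are tagged and overexpressed in HEK293T cells, a distant NLS rescues the deletion, but changing one native motif residue costs most or all of the co-IP with the protein still nuclear. That doesn't tell me what yeast will do, so I need a nuclear mutant with no replacement signal.

First, I'll locate the four-residue classical core and change just its third residue to alanine, since importin cares least about that one. If there is a nuclear paralog that associates poorly with the scaffold, I'll borrow its third residue for a second mutant. Neither gets the generic NLS.

Next, I'll image them and check expression. A cytoplasmic mutant would confuse location with binding all over again, so I'd go back and try another amino acid.

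Then I'll do the co-IP with wild type, deletion, rescued deletion, point mutants and GFP alone, all at matched inputs.

If the mutants bring down the scaffold normally, my sentence has to say that the binding role is unresolved. The basic residues I left alone could be handling both tasks.

If an abundant nuclear mutant loses the scaffold, I can say that being in the nucleus isn't sufficient. I still can't say that the motif touches the scaffold. A contact that an added NLS can mimic and a bridge made of importins are both just hypotheses, even for VIN3.

To separate them, I'd mix purified proteins with and without importins. Getting the co-IP pattern without importins would favor a separate binding function, and needing importins would favor a bridge. If wild type bound in neither mixture, I'd have no answer from that assay.

I'll order the point-mutant primers together with the deletion primers.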